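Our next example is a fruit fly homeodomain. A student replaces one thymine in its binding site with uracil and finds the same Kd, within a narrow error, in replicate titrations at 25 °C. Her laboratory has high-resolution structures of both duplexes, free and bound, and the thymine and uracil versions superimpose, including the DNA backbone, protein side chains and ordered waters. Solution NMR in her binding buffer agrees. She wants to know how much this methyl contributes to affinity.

A hasty report would say that the methyl contributes exactly nothing, and would mistake the limit of the measurement for a zero. What she can give is an estimate with an upper bound.

Before calculating it, recall when a uracil comparison misleads. Removing a methyl can allow a protein to distort its DNA, apparently recovering energy that would otherwise be lost. The two Kd values then belong to different complexes. Evidence for this is sparse, but with no structural information you would check by comparing cytosine with 5-methylcytosine and by footprinting the duplexes free and bound.

Now look at what she already has. The free duplexes match, the complexes match down to the side chains and waters, and the solution data agree. The rearrangement that would spoil the comparison is absent. She can use the ordinary analysis without ordering more DNA.

First, she confirms that the titrations reached equilibrium under identical conditions, and that the labeled DNA was well below Kd or that her fit allowed for depletion.

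Second, she fits each replicate separately and takes the natural logarithm of each Kd.

Third, she subtracts the mean for thymine from the mean for uracil and multiplies by 0.59 kcal/mol. That gives RT ln[Kd(U)/Kd(T)] at her temperature, with a positive value meaning that the methyl helps binding.

Fourth, she calculates a confidence interval for that difference from the replicate scatter. For scale, an upper limit of 1.4 on the Kd ratio would correspond to about 0.2 kcal/mol.

Finally, she reports that this methyl contributes little to affinity under these conditions, states her bound, and cites the matching structures. If anyone asks whether the methyl lies near the protein, she can measure the distance in her coordinates. Here the straightforward reading of the uracil result is right.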